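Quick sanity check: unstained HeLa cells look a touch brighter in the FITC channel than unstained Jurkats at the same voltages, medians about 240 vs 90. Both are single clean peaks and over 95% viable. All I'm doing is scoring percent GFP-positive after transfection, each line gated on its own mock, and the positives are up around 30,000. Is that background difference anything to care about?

No, that's normal. HeLa cells are much bigger than Jurkats and contain more flavins and other material that fluoresces in the FITC channel, so a two- to threefold difference is unsurprising. Your positives are over 100 times brighter than either background, and gating each line on its own mock already accounts for it.

Set each gate on live singlets so that about 0.1% of the mock falls inside, apply it to that line's transfected samples, and carry on.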